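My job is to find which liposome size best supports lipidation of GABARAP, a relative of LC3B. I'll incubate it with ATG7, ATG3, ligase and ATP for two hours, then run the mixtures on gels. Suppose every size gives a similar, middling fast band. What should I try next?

Before changing the recipe, I should ask what that band contains. Related molecules can stop at one position and be totalled as product. Some fungal metabolites, for instance, pass for the hormone auxin on chromatography plates until their colour is checked. A passenger in my band could flatter poor liposomes and hide a size preference.

With LC3B, ATG7 and ATP yield a soluble AMPylated form that can co-migrate with the lipidated one. For GABARAP that is only a suspicion. I'll spin at 180,000 × g for 30 minutes, verify with a lipid tracer that even the smallest liposomes sediment, and load equal proportions of both fractions. A fast supernatant band that survives omitting ATG3, but not ATP, would indicate the intermediate. Only the fast pellet band will count as lipidated.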